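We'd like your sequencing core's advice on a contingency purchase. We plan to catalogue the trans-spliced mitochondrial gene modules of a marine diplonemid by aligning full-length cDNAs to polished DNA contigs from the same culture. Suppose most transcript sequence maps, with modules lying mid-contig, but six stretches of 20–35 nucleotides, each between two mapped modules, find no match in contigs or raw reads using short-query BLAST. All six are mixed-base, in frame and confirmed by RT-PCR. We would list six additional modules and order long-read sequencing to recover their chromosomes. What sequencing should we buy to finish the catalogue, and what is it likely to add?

Are these six stretches really missing from the DNA? An assembly gap could hide them, since diplonemid mitochondrial chromosomes share long repeats. But they are also absent from the raw reads, while their neighbours map well. Long reads mainly fix assembly, and a module this short fits within an ordinary read. Rare chromosomes remain possible, though nothing here points to poor coverage.

Could they be cDNA artefacts? That is unlikely, given the intact frames and RT-PCR confirmation. Could they be the uridine tracts that diplonemids append at module junctions? Their mixed composition argues against that.

What else would defeat BLAST? Diplonemid mitochondria also carry out substitution editing, changing A to I and C to U, sometimes in dense clusters. Inosine reads as G in cDNA. A short stretch with many such changes would retain no exact seed for the search. It would fail against contigs and raw reads alike, yet still be real, mixed in composition and in frame. That fits every observation.

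Where would its template lie? It could be a separate small module. It could also be the edited end of a neighbouring module, where the alignment stopped early. The mapped modules lie mid-contig, so you already have that flanking DNA.

How would I test this? I would lay each stretch against the DNA just beyond both adjacent modules. Then I would search all contigs and reads on both strands, with A and G merged and C and T merged. True matches should show genomic A opposite cDNA G, and genomic C opposite cDNA T.

I think clustered editing is the most likely explanation, though I cannot promise it for all six. Buy no sequencing now, and hold off listing six new modules. Long reads would probably add chromosome structure but few or no modules. I expect reanalysis to finish the catalogue, largely by extending known boundaries.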